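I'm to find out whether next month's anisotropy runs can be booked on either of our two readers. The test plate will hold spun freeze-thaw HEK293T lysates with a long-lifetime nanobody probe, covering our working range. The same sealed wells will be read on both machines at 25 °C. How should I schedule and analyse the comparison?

These samples contain more than target, and a score with a second input can flatter whichever group has more of it. Here, DNA and RNA survive the spin and may slow the probe, raising anisotropy. If I were interpreting a high blank or setting a detection limit, I'd digest them first.

But to fake a difference between readers, they would have to differ between readers. Each machine sees the very same liquid at the same temperature. The probe may well be slowed, and both should report that equally.

I'll use the lysates as they are. I'll let binding settle, alternate which reader goes first, and plot each well's difference against its mean. If the differences fall within our tolerance, I'll book either machine.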